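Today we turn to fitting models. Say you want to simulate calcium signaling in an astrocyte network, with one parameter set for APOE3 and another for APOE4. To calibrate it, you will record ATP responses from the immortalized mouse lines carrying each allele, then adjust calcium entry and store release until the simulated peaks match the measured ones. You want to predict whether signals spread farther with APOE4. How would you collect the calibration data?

Most of you would reach for imaging saline, since a defined solution is easy to model. But that choice changes the quantities you are fitting. Within 2-5 minutes of leaving serum, APOE3 cells let in more calcium and release more from the endoplasmic reticulum when given ATP. Their peaks rise to the APOE4 level, which itself does not move. You could get an excellent fit, and your network would inherit two cell types with equal peaks, although in serum they differ about 2.5-fold.

So collect the calibration traces in DMEM with 10% fetal bovine serum, whose lipoproteins restrain the APOE3 response. Wash out the dye with it, let the cells de-esterify in it, perfuse with it and dissolve your 100 µM ATP in it. Fit the peak rise above baseline.

If you also want to model lipid withdrawal, record sister coverslips after five minutes in saline and give them their own parameters. We don't know which bath is closer to the brain, so label each simulation by its condition, and build your main genotype comparison on the serum traces.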